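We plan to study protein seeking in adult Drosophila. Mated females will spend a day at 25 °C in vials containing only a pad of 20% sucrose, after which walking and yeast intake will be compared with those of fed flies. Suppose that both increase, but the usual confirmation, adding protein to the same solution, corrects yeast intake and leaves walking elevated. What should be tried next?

Replacing the omitted nutrient would here have corrected only one of two changes. When a restricted diet also imposes a separate stress, putting the nutrient back leaves that stress in place, along with any behavior that it causes.

Both the deprived and the supplemented flies must take all their water from a 0.58 M sugar solution. If that leaves them thirsty, trying ever richer protein supplements would waste time, and their walking would be misread as unusually stubborn hunger.

Larvae give grounds for this suspicion. After 90 minutes on the same solution they drink about twice as much, probably because of osmotic water loss, and 15 minutes on water normalizes their crawling without protein. Their increased yeast intake does not identify the cause of their movement. Adults have a different cuticle and do not lie in the solution, so the explanation needs testing afresh.

The next experiment should give walking a separate rescue. Offer sucrose-fed flies plain water, starting with 15 minutes and including longer periods, and compare them with fed flies and flies left on sucrose. Measure drinking and yeast intake as well. If thirst is responsible, drinking should be elevated, and water should reduce walking while the yeast appetite remains.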